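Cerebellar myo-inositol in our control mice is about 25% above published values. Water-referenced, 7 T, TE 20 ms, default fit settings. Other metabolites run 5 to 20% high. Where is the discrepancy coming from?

My best bet is water scaling, since everything is high, with a smaller fitting bias on myo-inositol. Compare your ratios to total creatine with the published ones. If they match, the problem is scaling, and any remaining excess points to the fit or biology.

1. The water reference may be undercorrected. Mouse brain water T2 at 7 T is roughly 40 ms, so only about 60% of the signal survives at TE 20 ms, and defaults often assume human values. Measure T2 over six to eight echoes, use about 80% water content, and match the paper's relaxation corrections. Check that the water scan has its suppression pulses off and that any gain difference is accounted for.

2. Macromolecules or baseline may be leaking into myo-inositol. Refit with a measured, metabolite-nulled spectrum, or try two or three baseline stiffnesses. A shift of 10% or more would explain most of the extra.

3. Glycine at 3.55 ppm gets counted as myo-inositol if your basis omits it. Add it and compare the sum too.

4. The difference may be real, because strain, age and voxel placement all matter.

If it persists, run a phantom of known concentration through the pipeline. An offset of this size between labs is common, and it shouldn't undermine group comparisons processed identically.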